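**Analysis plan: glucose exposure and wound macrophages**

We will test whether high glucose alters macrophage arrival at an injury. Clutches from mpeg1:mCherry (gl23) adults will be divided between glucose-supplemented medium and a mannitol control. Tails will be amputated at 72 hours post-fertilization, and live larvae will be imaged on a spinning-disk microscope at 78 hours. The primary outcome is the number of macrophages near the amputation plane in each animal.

**Cell identity.** Red fluorescence alone will not define a macrophage. Some neutrophils express this transgene and could inflate the count by around a third, making a neutrophil response to glucose resemble a macrophage response. We will therefore use double-transgenic offspring of a cross to mpx:GFP (i114).

**Scoring.** Two-channel stacks will span the tail, with thresholds and bleed-through established in single-transgenic siblings. A blinded scorer will examine each slice from the caudal vascular loop's end to the amputation plane, resolving overlapping cells. Categories will be red-only (R), green-only (G) and uniformly dual-colored (D). Green inclusions alone will not move a cell out of R.

**Outcomes.** The primary comparison will use R per larva. Neutrophils will be G + D. Both arms will report the overlap, D/(R + G + D), and the avoided overcount, D/R. No preset correction will be used, because existing estimates are sparse and depend on the lines and injury.

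**Validation.** Timelapse will check that D cells are faster, rounder and less meandering. Any macrophage effect will be retested with a csf1r reporter, excluding pigment cells.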